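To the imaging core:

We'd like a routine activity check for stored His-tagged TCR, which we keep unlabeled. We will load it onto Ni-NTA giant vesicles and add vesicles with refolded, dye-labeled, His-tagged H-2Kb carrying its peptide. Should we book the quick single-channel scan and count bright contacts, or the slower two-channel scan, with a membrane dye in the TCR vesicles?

Reply: A pass–fail test needs a signal that vanishes when the tested component fails, and your detection reagent also meets itself. Some proteins accumulate between membranes with no partner, probably because alignment allows weak attractions to work collectively. H-2Kb vesicles pairing with each other could therefore supply bright contacts, and a simple count would pass dead TCR.

Please book two channels. Class I peptide-MHC that is refolded and labeled can drive adhesion and enrichment by itself, even though many His-anchored proteins can't. Bring an H-2Kb-only sample from each preparation, at the test loading, and CD2 alone as a negative. We'll measure the self-binding baseline as contact intensity over the sum of both free membranes, after subtracting background. We'll then score the two kinds of pair separately, and judge your TCR only where one vesicle carries the membrane dye.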